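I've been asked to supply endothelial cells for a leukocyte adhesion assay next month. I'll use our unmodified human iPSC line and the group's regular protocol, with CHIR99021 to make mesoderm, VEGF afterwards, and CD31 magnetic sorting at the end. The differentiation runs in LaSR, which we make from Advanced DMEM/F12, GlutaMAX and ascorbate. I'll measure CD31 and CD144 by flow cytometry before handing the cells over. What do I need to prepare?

The double-positive cells in this protocol arise in stages. CHIR99021 activates Wnt signalling to make mesoderm, VEGF encourages part of that mesoderm to become endothelial, and the beads recover that part. I should therefore expect a mixed culture before sorting, with the final purity coming from the column.

LaSR does give poor purity in one setting I know of, where doxycycline drives many copies of ETV2 directly in nearly confluent pluripotent cells. For that job I would induce for three days in plain, insulin-free DMEM/F12 and expand afterwards. My line has no inducible ETV2, though, and I am taking it through mesoderm with a small molecule and a growth factor. That advice gives me no reason to alter this protocol.

My preparation is ordinary. I need healthy undifferentiated cultures, coated plates, fresh CHIR99021 and VEGF aliquots, CD31 beads and the two flow antibodies. I'll seed enough wells to allow for the cells discarded at the sort, make up LaSR as usual, and run the group's protocol as written.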